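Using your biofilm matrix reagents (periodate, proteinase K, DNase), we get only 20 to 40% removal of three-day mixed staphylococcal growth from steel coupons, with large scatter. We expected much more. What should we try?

Try the reagents in sequence, with longer contact, because 20 to 40% removal by a single agent is plausible for a mature mixed biofilm. Staphylococci differ in their reliance on polysaccharide, protein and DNA, so whatever one reagent leaves can hold the rest on the steel.

Start with DNase I at 100 µg/ml in Tris at pH 7.5 with 5 mM magnesium chloride and 1 mM calcium chloride. Follow with proteinase K at 100 µg/ml in Tris, then fresh 10 to 40 mM sodium metaperiodate in acetate at pH 4.5, protected from light. Allow two hours each at 37°C, fully submerged with gentle rocking, and rinse between steps. Keep them separate, since proteinase digests DNase and periodate can damage both enzymes. Run single treatments and matched buffer controls alongside.

The next possibility is poor activity or penetration. The quickest check is to treat 24 hour biofilms of known strains, such as S. epidermidis RP62A for periodate and S. aureus V329 for proteinase, and confirm that the DNase digests purified DNA. If these fail, check buffers and make fresh stocks. If they work, compare one-day and three-day coupons to see whether age is the obstacle.

Your readout could also hide removal. Dilute crystal violet extracts reading above about 2 and subtract stained sterile coupons. Colony counts confuse killing with detachment, especially with periodate, so check a few coupons by fluorescence microscopy.

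The scatter most likely comes from the coupons and rinsing. Use the same surface finish, cleaning and orientation, rinse by a fixed number of dips, and never let coupons dry before treatment. Move them to fresh wells so that growth on the plastic isn't counted, and use four to six per condition on three separate days.

If removal remains low, try dispersin B, which cleaves the main staphylococcal polysaccharide, PNAG. Periodate can leave PNAG-dependent S. epidermidis biofilms intact even when it works on the control. This varies between strains and labs, so compare the two reagents on parallel coupons. If you simply need clean steel, an alkaline detergent with brushing or sonication will work better.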